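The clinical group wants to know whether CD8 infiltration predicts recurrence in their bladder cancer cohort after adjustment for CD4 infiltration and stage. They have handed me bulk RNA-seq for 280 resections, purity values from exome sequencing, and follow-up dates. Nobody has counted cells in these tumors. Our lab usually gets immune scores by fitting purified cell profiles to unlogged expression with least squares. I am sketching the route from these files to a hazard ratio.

A gene that is moderate in purified immune cells can be extremely abundant in a tumor, and under squared error a handful of such genes can decide the fit. CD4 and CD8 profiles overlap so much that one gains what the other loses. My recurrence model could then credit CD8 cells with the effect of an overexpressed gene, so the scores have to be settled first.

1. I'll keep immune signature genes that fall with purity, requiring r ≤ -0.2 and P ≤ 0.05.
2. I'll batch-correct tumors and references jointly, take median profiles from at least ten samples per cell type, and retain just one of any types correlating at 0.9 or more.
3. I'll discard every gene in any reference's top 1% of signature expression, remembering that this misses extremes found only in tumors.
4. For each tumor I'll minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0. Here Y_g is tumor expression of gene g, X_gc is its reference level in cell type c, and f_c is the score.
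5. I'll correlate CD4 with CD8 across patients. A Pearson r of -0.3 or lower triggers the crucial step: take each tumor's top remaining signature gene, remove their union from all tumors and the reference, and refit. I'll repeat that until r is above -0.3.

Only then do the scores enter the Cox model. They compare patients within this cancer, and dividing them would not give a cell ratio.

I'll record the discarded genes and both correlations, and check that losses were small and subset markers survived. The threshold is a rule of thumb with no demonstrated accuracy gain against counts, so I want some sections stained for both subsets. Methylation would check only total leukocytes. If staining confirms an inverse relationship, I should preserve it. Otherwise, persistent anticorrelation or exhausted markers means I can model only total T cells.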